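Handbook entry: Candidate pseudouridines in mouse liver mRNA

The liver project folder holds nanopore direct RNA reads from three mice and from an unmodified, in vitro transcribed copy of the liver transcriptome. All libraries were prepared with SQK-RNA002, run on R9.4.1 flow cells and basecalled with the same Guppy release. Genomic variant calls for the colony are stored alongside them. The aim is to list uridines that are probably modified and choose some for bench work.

These reads arise as native RNA passes through a pore and a basecaller converts the current into bases. Pseudouridine disturbs that current, and with RNA002 it is often written as C.

Relying on this error becomes a problem with RNA004, whose basecalling largely removes it even at fully modified sites. Such runs need Dorado occupancy corrected for 9-mer background. The liver libraries are RNA002, so the usual mismatch analysis is appropriate.

1. Align native and control reads to one reference with the same settings, because processing differences can look like modification. Discard ambiguous alignments, since reads from related genes can supply false Cs.
2. Remove the colony's genomic variants. An inherited C would otherwise resemble a strongly modified uridine.
3. Require adequate depth in both libraries, for example 20 reads each, because a few errors can dominate a small count.
4. At each reference U, calculate C reads divided by the sum of C and U reads. Subtract the control's fraction at that position, because some contexts are miscalled without any modification.
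5. Compare native and control counts with a one-sided Fisher's exact test, and correct for the number of positions screened. Screening a transcriptome produces chance excesses.
6. Rank significant sites by excess mismatch and check that they recur across mice. Do not report the excess as absolute occupancy, since miscalling strength depends on context.
7. Flag low-complexity regions and sites near other suspected modifications, where the source of an error is hard to assign.
8. Seek independent evidence, such as chemical mapping in liver, before calling a site high confidence. Replicates can share systematic errors.

Reports of how well miscalls track pseudouridine vary among labs. Check the pipeline on known sites, or on matched modified and unmodified oligonucleotides sequenced with the same chemistry, before committing to bench work.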